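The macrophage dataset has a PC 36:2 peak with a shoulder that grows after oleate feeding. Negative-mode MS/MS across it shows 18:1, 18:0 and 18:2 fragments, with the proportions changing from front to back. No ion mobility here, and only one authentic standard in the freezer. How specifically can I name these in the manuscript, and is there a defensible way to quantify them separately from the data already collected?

Report PC 36:2 as a partly resolved mixture of PC 18:1_18:1 and PC 18:0_18:2. The underscores leave sn-position unassigned, and these spectra do not establish double-bond position or geometry. The growing shoulder is probably 18:1_18:1, which usually elutes slightly earlier on C18.

Check this by overlaying the fragment traces at m/z 281.25 (18:1), 283.26 (18:0) and 279.23 (18:2). The last two should track together. Also check that the M+2 isotope of PC 36:3 is not contributing.

Separate estimates depend on how you acquired the data:

- With roughly eight or more MS/MS scans across the peak, integrate the fragments and apportion the MS1 area using the 18:1 signal versus the sum of 18:0 and 18:2. Summing accounts for both chains in each isomer.
- With sparse MS/MS but a distinct shoulder, fit two MS1 peaks with retention times and shapes constrained across samples. Your standard, if it is either isomer, can anchor the fit.
- If neither works reliably, quantify total PC 36:2 and describe the shift qualitatively.

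Call any split an estimate, because fragment yields depend on chain and position, and one standard cannot calibrate both isomers. Fold changes within each isomer are more defensible than absolute amounts. I would put the total in the main figure, with the estimated split and fragment traces alongside.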